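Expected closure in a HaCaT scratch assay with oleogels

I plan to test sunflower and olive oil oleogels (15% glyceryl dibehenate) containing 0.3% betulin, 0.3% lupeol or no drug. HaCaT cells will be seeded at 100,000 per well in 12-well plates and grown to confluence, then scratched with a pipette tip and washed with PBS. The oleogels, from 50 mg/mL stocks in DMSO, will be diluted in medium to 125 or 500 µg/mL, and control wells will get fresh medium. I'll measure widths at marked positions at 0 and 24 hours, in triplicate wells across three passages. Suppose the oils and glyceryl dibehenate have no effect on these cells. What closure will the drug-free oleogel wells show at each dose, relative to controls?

With the oils and glyceryl dibehenate assumed inert, the remaining difference from the controls is the solvent. Diluting a 50 mg/mL stock to 125 µg/mL is a 400-fold dilution and leaves about 0.25% DMSO. Reaching 500 µg/mL is a 100-fold dilution and leaves about 1%. The controls receive none, so solvent exposure rises with the oleogel dose.

HaCaT cells generally tolerate 0.25% DMSO well, and any effect should be smaller than ordinary scratch-to-scratch variation. At 1%, DMSO is about 140 mM and is in the range where a 24-hour exposure can slow proliferation and alter motility without obvious cell death. Both processes contribute to closure here, since division is not blocked. A change of roughly 10 to 20% is plausible, which is enough to obscure or distort a modest effect from the 1.5 µg/mL of betulin or lupeol present at that dose.

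The lipids may also form droplets or waxy particles on dilution, because they dissolve poorly in both DMSO and medium. This could make dosing uneven, but with inert lipids it is unlikely to shift closure in the drug-free wells much.

The drug-free wells should therefore close about as much as controls at 125 µg/mL and most likely somewhat less at 500 µg/mL, as a rough estimate 80 to 90% of control closure. The exact size needs measuring, and the difference could be hidden if all wounds close before 24 hours. A deficit at the high dose should not be attributed to the oleogel base. Adding 0.25% and 1% DMSO controls, or bringing every well to the same DMSO concentration, resolves this, and the drug-free oleogels should then match their solvent controls. Betulin and lupeol should be judged against the corresponding drug-free oleogel at the same dose.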